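What does catching something prove? Biochemists fish for a protein with beads carrying its favourite DNA sequence, and haul in crowds of proteins that care nothing for that sequence. They can thin the crowd by first passing the extract over beads with mutant DNA.

Microscopists, meanwhile, lay cell fragments on plastic film to see whether protein filaments attach to them. The film itself holds filaments, creating chance contacts, unless it is adequately coated with serum. In both cases, the material carrying the bait does some catching of its own.

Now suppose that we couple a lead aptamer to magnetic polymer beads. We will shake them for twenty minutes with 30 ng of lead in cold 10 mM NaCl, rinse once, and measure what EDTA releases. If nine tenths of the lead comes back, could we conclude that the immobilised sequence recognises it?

Once again, very little solute faces an enormous surface, and weak contacts add up. Lead corresponds to the proteins and filaments, while the polymer and the charged DNA backbone offer the unintended footholds. So little salt may leave them open, and we might credit the sequence for what any DNA would do.

On Sepharose, that is just what happens in dilute sodium chloride. Preclearing would throw away our lead, so the remedy is closer to coating the film. Loading in 5 mM MgCl₂ at pH 6.0 and washing 30 mg of sorbent with 5 mL, all at 4 °C, gives about 80% recovery, against about 10% on control DNA. Our polymer is untested, so start with that medium, include poly-T beads, and add cadmium and cobalt. Claim recognition only if the competitors wash away and poly-T keeps little lead.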